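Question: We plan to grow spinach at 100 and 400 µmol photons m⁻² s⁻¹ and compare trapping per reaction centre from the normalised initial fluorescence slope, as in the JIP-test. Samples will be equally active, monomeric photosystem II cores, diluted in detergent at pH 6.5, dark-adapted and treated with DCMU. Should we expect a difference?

Best answer: You're applying a formula that presumes independent units to two differently grown groups. If a presumption suits one group less well, its error can masquerade as a treatment effect. In leaves, growth light probably changes how much excitation closed centres hand to their neighbours, enough to reverse a flux comparison. There you would also test fluxes multiplied by 1 + C, with C estimated from each trace's early curvature.

That handover requires neighbours within nanometres, though. Your dispersed monomers each contain one centre, so they really are independent. They have also lost the adjustable outer antenna, so expect similar trapping in both groups. Use the same pulse intensity throughout, and compare the ordinary, uncorrected values.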